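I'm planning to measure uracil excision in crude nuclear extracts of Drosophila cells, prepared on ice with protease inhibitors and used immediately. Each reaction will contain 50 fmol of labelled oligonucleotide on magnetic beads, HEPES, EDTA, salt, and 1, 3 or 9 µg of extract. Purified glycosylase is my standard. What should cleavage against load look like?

Enzyme decay is the usual fear, but fresh, cold, protected extracts make that unlikely. I'd look instead at everything else you add with each extra microgram. Bystanders in an unpurified sample can suppress the very signal being sought. In mass spectrometry screens, for instance, hydroxylamine carried along with crude compounds erases some proteins' signals, possibly by destabilising them.

Your bystanders are DNA-binding proteins. In the microplate version of this assay, activity is poor and sinks once extract exceeds about 0.5 µg, probably because they hide the substrate. I suspect your beads will also give a low or descending curve, even from active extract.

Include competitor DNA from the first run. Start with 1 µg/ml herring sperm DNA, standards included, and titrate at 9 µg of extract. Keep the lowest concentration that maximises cleavage and leaves standards unchanged. If masking is responsible, calculated activity should then rise in proportion to load.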